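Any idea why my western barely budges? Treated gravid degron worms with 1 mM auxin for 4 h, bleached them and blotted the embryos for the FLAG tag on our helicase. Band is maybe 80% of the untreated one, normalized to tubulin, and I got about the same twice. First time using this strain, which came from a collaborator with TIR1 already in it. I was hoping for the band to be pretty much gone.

My best bet is that the TIR1 isn't expressed in the germline. Common drivers such as eft-3p act mainly in the soma, so much of the maternal protein in early embryos can escape. Ask your collaborator for the full genotype before repeating the blot.

- If the driver is somatic, cross in sun-1p::TIR1 or mex-5p::TIR1. If it's TIR1(F79G), you need 5-Ph-IAA, at around 5 to 50 µM, instead of ordinary auxin.
- If it's already a germline driver, four hours may be too short. Older mothers retain embryos made before depletion took hold, and auxin crosses the eggshell poorly. Treat from late L4 for about 24 hours and bleach young adults, or try 8 to 12 hours if that sterilizes them.
- If longer treatment fails, suspect old auxin, silenced TIR1 or an inaccessible degron. Make fresh plates, keep them dark, and test a known responsive strain alongside. If the driver is gld-1p, which acts mainly in the distal germline and may spare some targets in the progeny, try sun-1p, which also acts in early embryos.

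The quickest experimental check is to blot whole adults and their embryos after 0, 4 and 24 hours. Loss in adults alone suggests the driver, loss in embryos only at 24 hours suggests timing, and no loss anywhere suggests the reagents or strain, unless the helicase is germline-only. Include untagged N2 to confirm the band is yours, since anti-FLAG can give background bands.

If you need depleted embryos before a cross is ready, try feeding RNAi from L4.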